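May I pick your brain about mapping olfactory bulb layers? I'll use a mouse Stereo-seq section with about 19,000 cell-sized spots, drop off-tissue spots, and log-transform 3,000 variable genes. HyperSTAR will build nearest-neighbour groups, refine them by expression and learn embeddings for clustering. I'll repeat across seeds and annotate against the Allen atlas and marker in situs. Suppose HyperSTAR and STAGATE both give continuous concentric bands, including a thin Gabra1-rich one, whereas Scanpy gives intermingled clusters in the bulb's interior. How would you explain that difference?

The difference most likely arises because HyperSTAR and STAGATE use each spot's position, whereas standard Scanpy clustering uses expression alone. The concentric bands are very probably the real layers, and the thin Gabra1-rich one fits the mitral cell layer.

A cell-sized Stereo-seq spot captures only a small sample of its transcripts, so two spots from the same layer can look quite different by chance. In the interior, the granule cell layer, internal plexiform layer and rostral migratory stream also share related cells and much of their expression. Scanpy has little to separate them with, and nothing stops it from assigning adjacent spots to different clusters. The other two share information between neighbours, which averages down the noise and brings out modest, consistent differences between layers.

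I do wonder whether spot size could be shaping the result, since tiny units fragment domains and large bins merge them. But all three methods receive the same spots, so size alone can't account for their disagreement. Serious blurring would also erase a band only a cell or a few cells thick, and yours survives, while the continuity shows that fragmentation isn't troubling the spatial methods. I wouldn't change the binning.

When you annotate against the atlas and in situs, expect this order from the centre outward: rostral migratory stream, granule cell, internal plexiform, mitral, external plexiform, glomerular and olfactory nerve layers.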